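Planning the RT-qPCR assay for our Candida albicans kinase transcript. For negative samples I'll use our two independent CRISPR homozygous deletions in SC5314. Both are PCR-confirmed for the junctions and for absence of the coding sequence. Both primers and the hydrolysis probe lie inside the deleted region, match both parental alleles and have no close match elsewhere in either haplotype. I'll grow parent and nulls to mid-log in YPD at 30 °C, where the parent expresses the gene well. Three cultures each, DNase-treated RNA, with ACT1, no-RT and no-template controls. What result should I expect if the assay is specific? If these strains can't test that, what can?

Could either null still contain something for these oligos to amplify? Candida albicans is diploid and can gain chromosomes during transformation, so correct junctions alone would leave room for a retained copy. But I have also confirmed that the coding sequence is absent, and an extra or relocated allele would have supplied ample template for that PCR. Any transcript running from the remaining flanks or the repair cassette lacks my primer and probe sites, so it cannot produce the intended amplicon.

Related kinases are the next candidate, since their catalytic domains share motifs. To generate signal, though, a relative would have to accommodate both primers and the hydrolysis probe, and neither haplotype offers a close match. Those relatives also remain in the nulls, which is exactly why the strains make a fair test. Deleting a kinase might shift their expression severalfold, but that would move a cross-reaction by only two or three cycles and would hardly make a substantial one vanish.

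I also need enough signal in the parent for a blank to mean something. Ten nanograms of yeast RNA represents on the order of ten thousand cells. Even at a few transcripts per cell, with imperfect reverse transcription, that gives thousands of templates and a Cq somewhere in the twenties. Single copies appear in the middle to late thirties, leaving about ten cycles, or a thousandfold window. ACT1 will expose a failed preparation, while the no-RT and no-template wells already cover residual DNA and contamination.

These strains can test the assay, and I'm confident enough to run it as planned. If it is specific, all three parent cultures will amplify cleanly, both deletions will give no target amplification, ACT1 will be similar across strains, and the no-RT and no-template wells will stay blank. An isolated well crossing near the detection limit would not alter that reading. I'll take that pattern as showing specificity for my transcript in mid-log YPD cultures.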